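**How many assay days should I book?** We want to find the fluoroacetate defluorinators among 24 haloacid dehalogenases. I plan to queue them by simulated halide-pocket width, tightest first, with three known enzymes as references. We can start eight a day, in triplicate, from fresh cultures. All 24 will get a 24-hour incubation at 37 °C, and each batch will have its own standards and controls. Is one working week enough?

**Best answer:** Your schedule rests on ordering proteins by one local measurement. Such a ranking does harm when it decides what gets tested, because activity can depend on parts that the measurement ignores, and an excluded candidate never gets to prove it wrong. In this family, pocket compactness doesn't separate defluorinators from the rest, and residues as far away as the C-terminus contribute, so a shortlist could lose active enzymes.

You, however, are testing all 24 under the same conditions. A defluorinator with a wide pocket will simply turn up on Thursday instead of Tuesday. Keep your queue, start eight enzymes each on Monday, Tuesday and Wednesday, and read each batch the next day. Four days will cover the assays.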